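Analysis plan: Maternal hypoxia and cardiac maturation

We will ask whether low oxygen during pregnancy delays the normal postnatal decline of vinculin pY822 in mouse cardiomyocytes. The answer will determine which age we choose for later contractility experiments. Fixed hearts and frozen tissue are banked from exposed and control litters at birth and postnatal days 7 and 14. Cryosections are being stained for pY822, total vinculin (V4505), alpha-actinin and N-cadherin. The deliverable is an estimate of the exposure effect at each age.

The primary outcome will be mean background-subtracted pY822 intensity over the entire cardiomyocyte area, outlined from alpha-actinin in single confocal planes. V4505 will serve as neither mask nor denominator. In fixed developing heart, it labels adhesions but misses the cytoplasmic puncta that carry most pY822, perhaps because phosphorylation changes the protein's conformation. Restricting measurement to its pattern would discard most of the signal and could conceal a real delay.

Thresholds will come from negative controls. Specificity will be judged by loss of puncta in newborn Y822F tissue or, less conclusively, by phosphatase treatment and a second phospho-antibody. No section will be excluded for poor overlap.

Because injury or increased contractility can bring pY822 to junctions, we will not assume that exposed hearts keep the normal distribution. The secondary outcome will be mean phospho-intensity at N-cadherin junctions divided by the cytoplasmic mean.

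We will average within animals and model exposure, age and their interaction, with litter as a random effect. Before choosing the follow-up age, we will check the trend using phospho-to-total band ratios on denaturing immunoblots.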